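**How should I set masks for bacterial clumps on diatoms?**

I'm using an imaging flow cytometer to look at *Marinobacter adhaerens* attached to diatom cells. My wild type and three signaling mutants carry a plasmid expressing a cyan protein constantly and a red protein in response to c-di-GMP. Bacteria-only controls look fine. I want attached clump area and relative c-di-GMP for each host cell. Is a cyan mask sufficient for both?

**Best answer**

The detail that stands out is that your readout requires making more protein as c-di-GMP rises. Your four strains therefore experience that plasmid differently. A sensor can look fine in bacteria alone yet disrupt aggregation on a host in the strain that induces it most. A perfect cyan mask would then measure an artificially small clump, and its color ratio would be untrustworthy too. Collecting more events cannot remove that bias.

Start by making each strain with constitutive GFP alone. Inoculate separate diatom flasks with GFP or sensor versions, matching dose, incubation time, handling and flow settings.

Use the GFP flasks for all clump areas and counts, and give them most of your biological replicates. Gate on the diatoms, so that hosts without clumps remain as zeros.

Before reading any ratios, compare area, clumps per host and compactness between the versions of each strain. Begin with the reddest mutant and work through all four, because passing in wild type does not carry over. If a pair differs, run another constitutive label, such as mCherry with chlorophyll spillover corrected, to find the construct responsible.

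For matching strains, apply your cyan mask and calculate (red − red background)/(cyan − cyan background). For mismatching strains, write that host-associated c-di-GMP could not be determined reliably. You can add values from culture and inoculation seawater, provided you call them indirect.

To find out whether high c-di-GMP drives a mutant's clumping, introduce a heterologous phosphodiesterase into its sensor-free version and check for rescue against empty vector.

Bear in mind that support for this problem amounts to qualitative observation of one sensor in one strain. Expression burden is only a suspected cause, and a mismatch does not prove high c-di-GMP. Should every strain match on diatoms, your single-plasmid plan is fine.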